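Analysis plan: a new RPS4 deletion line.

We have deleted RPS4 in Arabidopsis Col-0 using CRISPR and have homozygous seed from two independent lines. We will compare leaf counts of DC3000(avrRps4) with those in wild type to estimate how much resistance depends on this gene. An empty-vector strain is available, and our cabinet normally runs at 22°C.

Columbia at 22°C is the critical detail, because backup resistance, partly from SNC1, can hide RPS4 loss there. We will therefore grow and infect at 24°C, verified at leaf height, where the backup should fail while wild type stays resistant.

Protection will be the mean log10 empty-vector count minus the mean log10 avrRps4 count. RPS4's contribution will be wild-type protection minus knockout protection.

Because laboratories report mixed results, we will check both temperatures ourselves. If the genotypes remain equally protected, we will retest slightly warmer before inferring redundancy, avoiding 28°C, where wild-type resistance also fails.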